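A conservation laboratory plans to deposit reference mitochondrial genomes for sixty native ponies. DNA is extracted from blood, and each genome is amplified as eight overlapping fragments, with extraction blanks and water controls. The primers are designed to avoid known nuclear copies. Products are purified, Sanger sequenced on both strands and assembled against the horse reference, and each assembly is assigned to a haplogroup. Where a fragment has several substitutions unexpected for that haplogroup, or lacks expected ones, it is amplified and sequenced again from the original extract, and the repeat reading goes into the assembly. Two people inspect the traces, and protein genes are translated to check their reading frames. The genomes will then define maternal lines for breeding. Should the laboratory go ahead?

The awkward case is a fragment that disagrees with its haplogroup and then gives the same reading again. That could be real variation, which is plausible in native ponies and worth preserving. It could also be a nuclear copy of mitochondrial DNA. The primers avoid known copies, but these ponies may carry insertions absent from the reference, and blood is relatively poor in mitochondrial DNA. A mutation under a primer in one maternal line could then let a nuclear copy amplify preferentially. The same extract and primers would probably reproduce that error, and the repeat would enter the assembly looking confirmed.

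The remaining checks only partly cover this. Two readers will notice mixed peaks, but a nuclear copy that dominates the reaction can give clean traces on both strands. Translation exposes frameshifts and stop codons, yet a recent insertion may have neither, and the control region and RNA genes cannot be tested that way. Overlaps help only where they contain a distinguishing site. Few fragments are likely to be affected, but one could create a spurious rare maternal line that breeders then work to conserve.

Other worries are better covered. Blanks should reveal contaminated reagents, and miscalled bases rarely agree across strands. Tube swaps need more thought, though. When two parts of a genome disagree, which part has the repeat actually tested? Only the flagged one has been traced back to the extract. The haplogroup comes from the other seven, and if they were handled together, one slip could have exchanged them all. The odd fragment would then reproduce because it alone belongs to this pony. That is probably rarer than a single stray tube, but it would put the animal in the wrong maternal line.

The laboratory should go ahead with two changes for flagged genomes. It should repeat the odd fragment with different primers, to guard against a nuclear copy. It should also re-amplify the majority fragments from the original extract and read the sites that define the haplogroup. If those change, the whole genome needs resequencing. Unusual variants should be deposited only when fresh readings from both sides fit one lineage.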